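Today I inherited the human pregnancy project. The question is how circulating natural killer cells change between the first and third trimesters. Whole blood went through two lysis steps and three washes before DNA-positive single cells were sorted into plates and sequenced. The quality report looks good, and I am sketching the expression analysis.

A good report cannot exclude red-cell passengers: the leukocyte supplies both the nucleus for sorting and the genes for passing. In mice, something like two wells in five can carry globin, sometimes enough to distort other measurements. The evidence is slim, so I need our own human frequency.

I will calculate mean log(counts per million + 1) of HBA1, HBA2 and HBB per well and look for histogram peaks suggesting co-sorting. Keeping identifiable cells with sufficient non-globin reads, I will adjust the trimester comparison for tiers split at the troughs, or for the score if there are none.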